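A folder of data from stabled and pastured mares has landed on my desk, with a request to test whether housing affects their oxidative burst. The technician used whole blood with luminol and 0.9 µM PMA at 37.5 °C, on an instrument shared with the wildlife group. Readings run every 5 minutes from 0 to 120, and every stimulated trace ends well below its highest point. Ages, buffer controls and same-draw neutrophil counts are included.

I will analyse these recordings as they stand, using the usual repeated-measures model. My concern with equine samples would be a run length copied from animals such as badgers or deer, which peak within about 10–15 minutes. Horses seem to need around 50–60 under these conditions, so a brief run can finish before the maximum and make late responders look poor. Here the technician recorded for two hours, comfortably beyond the recommended 90 minutes, and every trace has come down. The peaks are in the data, and no mare needs sampling again.

After checking the buffer controls, I will scale each mare's readings by dividing by her neutrophil count. My primary test, chosen before I look at group differences, will compare whole curves between housing groups, with a random intercept for mare and autoregressive errors for successive readings. I will retain age if it improves AIC. Peak height and area will go in a secondary table, and since they overlap so heavily I will not count them as independent evidence.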